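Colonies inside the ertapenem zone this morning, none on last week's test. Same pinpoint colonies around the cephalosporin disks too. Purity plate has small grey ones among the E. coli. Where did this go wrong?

Your inoculum was almost certainly mixed, and my bet for the second organism is an Enterococcus. It forms small grey colonies, is intrinsically resistant to cephalosporins and is poorly inhibited by ertapenem, so it shows up wherever those disks clear the E. coli. Hold today's results, including the other drugs tested from that suspension.

Because it's on the purity plate too, it most likely got in at or before the suspension step. The usual cause is picking up a tiny colony beside or beneath an E. coli colony, especially from a primary plate or with a sweep. Next is a stock or subculture contaminated since last week, followed by contaminated saline or swabs.

Look at the source plate with a magnifier, then at the other purity plates from that run. Grey colonies on the source plate point to the pick or the stock, while the same organism across several isolates points to shared supplies. In that case, replace them and culture some of the old saline.

Today, Gram stain both a grey colony and one from inside the zone, or run MALDI if you have it. Gram-positive cocci in pairs or short chains that are catalase negative and PYR positive fit Enterococcus. Avoid carrying over blood agar into the catalase test, as it can give false bubbles.

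Restreak one well-isolated E. coli colony onto MacConkey with crystal violet, which suppresses enterococci, and onto blood agar, which reveals them. Once the blood plate looks pure, repeat the test from it with fresh saline and a new purity plate. If the stock was mixed, freeze a clean one, and if this came straight from a clinical specimen, check whether the second organism needs reporting.

Should the small colonies turn out to be E. coli after all, purify them and run their own ertapenem MIC and carbapenemase test, as they could be a second strain or a small-colony variant. Otherwise, expect clean zones again.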